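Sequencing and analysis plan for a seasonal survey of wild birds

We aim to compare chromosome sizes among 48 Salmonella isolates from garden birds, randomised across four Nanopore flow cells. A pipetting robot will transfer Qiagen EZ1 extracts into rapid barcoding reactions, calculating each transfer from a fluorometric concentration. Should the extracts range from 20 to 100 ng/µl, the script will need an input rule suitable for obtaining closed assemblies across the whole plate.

The robot will dispense a fixed volume. Normalising to 400 ng would exceed 2 µl of EZ1 eluate in every well, which inhibits rapid library preparation according to bench experience, though not a documented comparison. Lower masses are acceptable because about 125 ng of unpurified DNA can close a Salmonella chromosome. Extracts providing well below that in 2 µl will be cleaned with 1× AMPure beads, eluted in water, requantified and loaded at up to 400 ng in 7.5 µl. All remaining wells will receive 2 µl of eluate and 5.5 µl of water.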